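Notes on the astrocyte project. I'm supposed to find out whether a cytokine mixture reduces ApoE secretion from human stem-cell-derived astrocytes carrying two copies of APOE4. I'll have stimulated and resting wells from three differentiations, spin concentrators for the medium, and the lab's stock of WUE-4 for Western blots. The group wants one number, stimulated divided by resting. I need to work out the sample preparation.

A band's darkness comes from how much protein is loaded and how well that protein is detected. For ApoE3 from Huh-7.5 hepatoma cells, sialic acid on the glycans reduces detection by WUE-4, despite denaturation. That is where the effect is known. My cells and isoform are different, but I can't assume they escape it.

Sialylation also varies with treatment. If cytokines raise it, I might report the very decrease we're looking for when secretion hadn't changed. Resting wells would protect me only if their ApoE were equally sialylated.

So I'll divide both kinds of concentrated medium into replicate aliquots, half receiving neuraminidase to strip sialic acid and half receiving only buffer. After one hour at 37°C, I'll blot them together and make sure any upper bands have dropped into a faster one with enzyme.

Next I'll add up all the ApoE bands in each lane and work out stimulated over resting twice, for digests and for mocks. A gap larger than my replicate scatter means the comparison is affected. My default will be to digest all three differentiations and hand over that ratio.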